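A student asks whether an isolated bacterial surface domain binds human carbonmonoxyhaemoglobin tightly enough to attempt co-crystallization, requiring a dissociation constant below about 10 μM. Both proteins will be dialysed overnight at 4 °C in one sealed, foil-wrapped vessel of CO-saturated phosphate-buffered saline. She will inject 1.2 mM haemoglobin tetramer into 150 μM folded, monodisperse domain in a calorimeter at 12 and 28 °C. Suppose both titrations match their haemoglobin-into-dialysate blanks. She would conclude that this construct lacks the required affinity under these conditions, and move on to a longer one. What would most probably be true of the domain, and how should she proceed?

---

A flat titration can mean either no binding or binding with too little heat. At 150 μM domain, a dissociation constant of 10 μM gives a c value near 15, and 1.2 mM tetramer supplies ample titrant, so the concentrations are adequate. Binding enthalpy can pass through zero at one temperature, but protein interfaces usually have an appreciable heat capacity change, making silence at both 12 and 28 °C unlikely. Shared dialysis limits buffer mismatch, while CO and darkness protect the haemoglobin's ligation state.

That leaves the question of whether the haemoglobin presents the surface that the domain recognizes. Some bacterial receptors prefer methaemoglobin or the haptoglobin complex, but this would not undermine a conclusion restricted to carbonmonoxyhaemoglobin. Tetramers partly dissociate into dimers on dilution, but the blank includes that heat, and binding to dimers would be expected to shift the equilibrium and produce a difference. Haem transfer should be minimal from the ferrous CO form, and would be unlikely to cancel binding heat at both temperatures.

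Stoichiometry also deserves a check. Even with four sites per tetramer, saturation would need about 38 μM tetramer in the cell, roughly 3% of its volume in injectant. With typical injections, that spans about three additions, so tight binding would appear early but should still differ visibly from the blank. Misfolding and aggregation are made unlikely by the stated quality of the domain.

Most probably, this construct really does not bind carbonmonoxyhaemoglobin with a dissociation constant below about 10 μM under these conditions. Weaker binding, or a need for neighbouring domains, remains possible. Her conclusion is suitably limited, and she should move on to the longer construct.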